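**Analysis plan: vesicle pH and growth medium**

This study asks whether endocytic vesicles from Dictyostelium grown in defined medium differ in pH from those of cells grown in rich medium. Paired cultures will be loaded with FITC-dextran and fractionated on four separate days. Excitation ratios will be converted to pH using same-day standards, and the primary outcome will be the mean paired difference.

The primary analysis will include only fresh preparations kept continuously in 210 mM sucrose with 20 mM HEPES/Tris, pH 7.3, and 18 mM total potassium and sodium. Conventional KCl buffers could obscure a difference, because monovalent ions over about 25 mM can cause vesicle aggregation and proton loss. Preparations exposed to higher salt will remain excluded even after ATP addition, since recovery is uncertain. Because reports of this sensitivity conflict, we will first assess pH and clumping across an osmotically matched salt series.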